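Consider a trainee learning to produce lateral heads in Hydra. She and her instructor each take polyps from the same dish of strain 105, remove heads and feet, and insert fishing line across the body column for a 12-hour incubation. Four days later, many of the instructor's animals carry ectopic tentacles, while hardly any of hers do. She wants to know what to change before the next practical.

The usual response to a failed induction is to examine technique, which wastes effort when the animals cannot respond. That happens with AEP, which upregulates Wnt genes after impalement just as Basel and 105 do, yet appears not to form their ectopic heads. Careful handling also cannot rescue an aboral protocol that leaves the regenerating oral end attached, since that end suppresses the other until it is cut off again.

Here, both operators made transverse wounds in animals from one dish of 105, and the instructor's responded. Strain cannot explain the difference, and lateral heads need no second amputation. Ordinary troubleshooting is therefore correct.

The trainee should repeat the procedure under observation. She should remove the head and foot completely, immediately before impalement, because remaining organizer tissue inhibits new heads. She should center the line in the column and confirm that each animal stays on it for the full 12 hours, because brief wounds yield fewer tentacles. On day four, she should again compare ectopic tentacles per animal with her instructor's batch.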